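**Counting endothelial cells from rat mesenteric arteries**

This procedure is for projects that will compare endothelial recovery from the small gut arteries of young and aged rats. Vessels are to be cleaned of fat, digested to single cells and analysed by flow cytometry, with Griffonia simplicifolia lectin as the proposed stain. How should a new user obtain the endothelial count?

1. Co-stain an aliquot with lectin and anti-CD31. In rat brain arterioles digested with Liberase TM and trypsin and stained in EDTA buffer, the lectin marks smooth muscle instead of endothelium. Results vary by lab, and mesenteric vessels need their own check.
2. Gate live, single, CD11b-negative cells to exclude macrophages, using single-stain controls to correct spillover.
3. Treat lectin-positive, CD31-negative cells as probable smooth muscle until actin staining specific for smooth muscle confirms them, because lectin binding cannot establish identity.
4. Count endothelium by CD31, which avoids relying on the lectin.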